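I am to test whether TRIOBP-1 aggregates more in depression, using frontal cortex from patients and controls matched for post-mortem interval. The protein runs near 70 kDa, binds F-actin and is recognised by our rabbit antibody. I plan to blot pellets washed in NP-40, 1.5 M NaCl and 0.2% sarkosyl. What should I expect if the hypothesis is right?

Decay after death is the obvious worry, but the matching should keep it from favouring either group. I am less comfortable calling everything left over "aggregate". When several sources feed one signal, a minor source gets credit for them all. The enzyme Sirt4 looks too productive when judged by cofactor breakdown, because one peptide substrate also provokes breakdown without being converted.

My extra source is probably functional TRIOBP-1, sedimenting with actin. So I cannot count on stronger patient bands. The evidence is thin, but these bands can fall by half where aggregates are commoner, and I would reject a correct hypothesis.

I will judge aggregation from a harsher preparation: 0.5% Triton, 1.6 M sucrose, 16 hours in 1 M NaCl with DNase I, then two 0.5% sarkosyl washes. First I will confirm on spare cortex that actin disappears and a known aggregate stays.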